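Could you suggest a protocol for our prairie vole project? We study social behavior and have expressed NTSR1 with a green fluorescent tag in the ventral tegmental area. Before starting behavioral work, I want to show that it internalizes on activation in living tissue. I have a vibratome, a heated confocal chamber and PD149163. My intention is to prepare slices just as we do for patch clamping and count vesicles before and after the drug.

Make one important change to your patching routine: keep the slices in 1 μM SR48692 until you image them. A preparation that preserves cell health can still lose surface NTSR1, probably because cutting releases native neurotensin. You would start with extra vesicles and have fewer receptors available to respond. This reversible antagonist shields them while they wait.

Cut 250 μm slices in cold, carbogenated sucrose solution. With the antagonist present, give them half an hour at 33 °C and then store them at room temperature. Move one at a time into antagonist-free ACSF at 31–34 °C, take your starting stack, and add 10 μM PD149163. That concentration is high enough to work despite leftover blocker, although onset may be delayed.

Collect stacks every 15 minutes for an hour and score the gain within each slice. Include no-agonist and continuous-antagonist controls. Afterward, rinse parts that touched antagonist with 70% ethanol followed by water, and replace parts that touched agonist.

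These settings rest on modest experience in mice, so check the advantage against ordinarily recovered vole slices.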